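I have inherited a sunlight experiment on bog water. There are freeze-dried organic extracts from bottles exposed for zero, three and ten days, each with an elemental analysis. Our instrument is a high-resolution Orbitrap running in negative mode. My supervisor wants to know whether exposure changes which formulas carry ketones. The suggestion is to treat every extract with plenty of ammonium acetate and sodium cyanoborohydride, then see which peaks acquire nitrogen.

The word "plenty" bothers me. Reductive amination of organic matter can peak at a middle dose, and fivefold more reagent can roughly halve the labeling. Extracted nitrogen falls too, so changing spectrometers is unlikely to rescue me. An overdosed extract could pass for one that sunlight had stripped of ketones.

I'll calculate each extract's millimoles of oxygen as milligrams times oxygen mass fraction, divided by 16. Then I'll try ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10, with replicate reagent-free controls. Each vial gets 2 mg in 1 mL of dry methanol under argon, with hydride added 30 minutes after ammonium, and stirs for 48 hours. I'll evaporate, acidify to pH 2 in the hood because of hydrogen cyanide, and extract.

The evidence for this peak is narrow, so each exposure needs its own check. I'll keep the dose where nitrogen-containing signal and extracted nitrogen are both highest, then search for gains of 1.0316 Da per ketone against the controls. If I need more conversion, I'll wait longer and accept losing some carbon.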